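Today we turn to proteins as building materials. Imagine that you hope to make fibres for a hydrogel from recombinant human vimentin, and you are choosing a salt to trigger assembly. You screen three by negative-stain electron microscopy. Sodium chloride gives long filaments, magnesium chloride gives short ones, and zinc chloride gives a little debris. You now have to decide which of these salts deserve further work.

Most of you would cross off zinc, and you might be throwing away your thickest fibres. A grid shows only what stays on it after blotting and washing. Sodium and magnesium filaments show up well. Zinc can gather vimentin into enormous bundles that hardly show up at all, even with glutaraldehyde. We suspect that they are lost in handling, but that remains a hypothesis.

So let the fibres grow where you will look at them. Spot 5 µL of 10 µM vimentin on a slide, blend in 5 µL of 5 mM zinc chloride, and put on a coverslip. Give it a quarter of an hour, with no drying and no washing, then scan widely with differential interference contrast optics. Prepare a slide without protein too, and another with a fifth of the vimentin FITC-labelled, so that fluorescence tells you whether the fibres contain protein.

We know this behaviour best in hamster vimentin, so try several zinc concentrations with yours. And keep your electron micrographs for the other two salts, because light cannot resolve individual filaments.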